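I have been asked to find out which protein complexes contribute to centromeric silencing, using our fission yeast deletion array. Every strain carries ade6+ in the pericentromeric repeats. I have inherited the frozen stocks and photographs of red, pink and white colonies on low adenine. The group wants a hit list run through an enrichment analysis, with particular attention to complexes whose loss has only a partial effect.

The enrichment can only be as good as my list, so that comes first. I could take everything pale from the photographs, and I would catch the strong mutants well enough. But partial effects matter here, and intermediate growth without adenine can be roughly four times richer in known silencing genes than intermediate colour. A list padded with pinks could bury the complexes I want.

I will repin in quadruplicate on PMG lacking adenine, alongside wild type, clr4Δ and sir2Δ, with a supplemented plate to reveal sick strains. After about five days at 32°C, once sir2Δ stands apart from wild type, I will grade growth as 1 (strong), 2 (intermediate), 3 (just above wild type) or 4 (wild type). Every 1 and 2 goes in, whatever its colour, and pinkness earns no extra places.

Support for this cutoff is limited, so I should see where our known mild mutants fall and extend it if necessary. I will confirm deletions by PCR before running the enrichment. An absent complex will prove little, since weak effects such as those of SHREC mutants can slip through.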